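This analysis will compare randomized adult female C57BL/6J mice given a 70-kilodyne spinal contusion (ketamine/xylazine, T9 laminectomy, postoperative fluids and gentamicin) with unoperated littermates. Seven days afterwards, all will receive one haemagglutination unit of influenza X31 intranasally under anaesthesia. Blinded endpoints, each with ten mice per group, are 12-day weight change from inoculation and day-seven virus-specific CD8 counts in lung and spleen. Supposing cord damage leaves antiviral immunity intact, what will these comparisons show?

Let's start with what we are measuring. Weight responds to food intake, hydration and tissue loss, while virus-specific CD8 counts reflect antigen exposure, priming, expansion and trafficking. Our groups differ in both cord damage and surgery, so we need to ask whether anything would separate them if the cord damage had no immune effect.

The first candidate is the operation. Anaesthesia and laminectomy raise corticosterone and can transiently suppress or redistribute lymphocytes, which would matter if we infected the next morning. But we infect seven days later, priming follows over the next several days, and we count cells fourteen days after surgery. Ketamine and xylazine are long gone, and the stress of an uncomplicated laminectomy largely settles within days. Injected gentamicin also reaches the gut poorly, so major depletion of the flora is unlikely. To produce something like a halving of the CD8 response, these effects would have to remain strong into the second week. A small residue is more plausible.

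The second candidate is the weight baseline. Injured mice usually lose weight early and may still be lighter at inoculation. Measuring from inoculation removes that initial loss, although catch-up growth or difficulty reaching food could move the curve either way, perhaps by a few percentage points as a rough estimate. With accessible food and water and routine bladder care, we would not expect that to mimic severe, prolonged influenza together with a CD8 deficit.

So, if antiviral immunity is intact, we expect comparable virus-specific CD8 counts between groups in both lung and spleen, and broadly similar transient weight loss with recovery well under way by day 12. A small weight difference alone would not indicate impaired immunity. Markedly fewer specific CD8 cells with poorer recovery would argue against our supposition. A laminectomy-only group would formally separate cord damage from surgery, but surgery alone is unlikely to create that pattern at this interval.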